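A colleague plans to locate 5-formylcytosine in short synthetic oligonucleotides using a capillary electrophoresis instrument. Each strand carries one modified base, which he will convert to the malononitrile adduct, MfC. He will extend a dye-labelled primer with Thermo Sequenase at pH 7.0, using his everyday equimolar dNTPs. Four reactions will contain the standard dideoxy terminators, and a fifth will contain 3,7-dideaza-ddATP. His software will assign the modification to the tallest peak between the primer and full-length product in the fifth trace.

The instrument is suitable, but the plan assumes that every shortened strand ends in a terminator. Across from MfC, this polymerase adds either A or G, and it pauses once it has added A. The resulting fragments carry the same primer dye as properly terminated ones. They will appear as peaks in a capillary just as they appear as bands on a gel, and they can turn up in all five traces.

The most useful revision is to the dNTPs. He should use final concentrations of 37.5 µM for dATP and 150 µM for dGTP, with the other two at 75 µM each. More strands then receive G and continue. He should resist topping up dATP on the grounds that MfC reads as T, since that promotes the insertion responsible for the pause.

He also needs a sixth reaction without any terminator for each oligonucleotide. Smaller stall peaks will remain after the change, and this trace shows their positions and sizes.

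For each tube, he can combine 3 pmol primer, 4 pmol template and 2 U polymerase in 10 µL and allow two hours at 60 °C. Workable terminator concentrations, one per tube, are 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP, 3 µM ddTTP and 112.5 µM of the dideaza analogue. The buffer should remain at pH 7.0, which supports both G insertion and the analogue's preference for MfC over T.

After extension, he should desalt and denature the products, inject them with a size standard, and align the traces. Expressing peak areas as fractions of total primer-dye signal allows for differences between injections. Analogue peaks at template T call for a repeat with less analogue. A ddGTP peak at the candidate site is compatible with MfC and should not automatically be scored as C.

He should proceed with these revisions and replace the tallest-peak rule, assigning MfC only where the fifth trace clearly rises above the sixth.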